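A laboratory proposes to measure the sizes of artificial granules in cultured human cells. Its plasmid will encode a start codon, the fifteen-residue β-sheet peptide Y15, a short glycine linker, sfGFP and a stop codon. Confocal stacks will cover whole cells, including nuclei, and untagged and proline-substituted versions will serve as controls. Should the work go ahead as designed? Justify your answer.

Model answer: Any design that relies on a small appended sequence raises the question of whether it works in that particular context. Y15 has an unexplained weakness of this sort. Placed at the very end of sfGFP, it assembles poorly unless followed by a tail such as HA, and a granule survey would then understate its ability. Cargo matters too, as a monomeric fusion may cluster by anisotropy without yielding anything large enough to measure.

In this plasmid, however, Y15 comes first, at full length, joined through glycines to sfGFP. That is the established working arrangement in mammalian cells, and it gives visible puncta, probably aided by weak pairing between sfGFP molecules.

No added tail or alternative layout is needed. The laboratory should transfect, image and size the granules as proposed.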